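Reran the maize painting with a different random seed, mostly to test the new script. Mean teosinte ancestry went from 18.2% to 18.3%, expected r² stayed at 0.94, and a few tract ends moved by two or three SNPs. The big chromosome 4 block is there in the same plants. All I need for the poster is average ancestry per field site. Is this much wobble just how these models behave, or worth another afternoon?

That much wobble is normal, and it isn't worth another afternoon. Painting methods that use random sampling or random starting values give slightly different answers with each seed. Tract ends move most readily because the SNPs around a switch often say little about which side they belong to. A shift of 0.1 percentage points, with the same expected r² and the chromosome 4 block in the same plants, is what a stable fit looks like. It also suggests your new script is doing the same job as the old one.

Keep either run and record its seed. Calculate each plant's genome-wide teosinte proportion from the ancestry dosages, then average those within each field site. For the poster, plot the plants as points with the site mean, a 95% confidence interval and the sample size. Calculate the interval across plants, since linked SNPs aren't independent replicates. If a site has only a handful of plants, the points and mean are enough.

Whole percentages are plenty, and both runs round to 18% overall. If anyone asks about robustness, you can tell them that a second seed changed the overall mean by about 0.1 percentage points.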